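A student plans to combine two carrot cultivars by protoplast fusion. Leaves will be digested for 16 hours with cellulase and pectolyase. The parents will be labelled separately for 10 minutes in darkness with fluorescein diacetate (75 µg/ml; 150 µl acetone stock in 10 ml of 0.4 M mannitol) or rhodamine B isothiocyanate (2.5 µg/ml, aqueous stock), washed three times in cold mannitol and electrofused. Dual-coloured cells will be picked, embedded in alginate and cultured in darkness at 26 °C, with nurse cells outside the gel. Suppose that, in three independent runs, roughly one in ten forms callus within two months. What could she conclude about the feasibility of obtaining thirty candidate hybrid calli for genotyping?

The one-in-ten yield is measured after digestion, labelling, fusion and picking, so it already includes the damage from those steps. The fluorescein diacetate stock does introduce about 1.5% acetone, which could stress naked membranes. However, exposure lasts only ten minutes and is followed by three washes. To defeat the plan, solvent or dye would have to prevent nearly all division, and callus formation in three runs shows that neither does.

Picking errors could matter more to the eventual hybrid count. Adhering cells can look like one dual-coloured cell, and red chlorophyll fluorescence in leaf protoplasts can be confused with rhodamine under broad filters. Such errors would have to dominate the picks to make the selection useless. That is unlikely if single, rounded cells are chosen with a rhodamine band-pass filter, using each labelled parent as a reference. Genotyping will resolve the remaining mistakes. Nurse cells are also an unlikely source of false candidates, because they remain outside the alginate while the selected cells grow within it.

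She can conclude that thirty candidate calli is a feasible target. At the observed rate, roughly 300 picked and embedded cells should give about thirty calli within two months of culture. Since that number would fall short nearly half the time, about 400 cells, spread over several sessions if necessary, provides a sensible margin. The protocol can stand, with genotyping establishing how many candidates carry nuclear markers from both cultivars.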